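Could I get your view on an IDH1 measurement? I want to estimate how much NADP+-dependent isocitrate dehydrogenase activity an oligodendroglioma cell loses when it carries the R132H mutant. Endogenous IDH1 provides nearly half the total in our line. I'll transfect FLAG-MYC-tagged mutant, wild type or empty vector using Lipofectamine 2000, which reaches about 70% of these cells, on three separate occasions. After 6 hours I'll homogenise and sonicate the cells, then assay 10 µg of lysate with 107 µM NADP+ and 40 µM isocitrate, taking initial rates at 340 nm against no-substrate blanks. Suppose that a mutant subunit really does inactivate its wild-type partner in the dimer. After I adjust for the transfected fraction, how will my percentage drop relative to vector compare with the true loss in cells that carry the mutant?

Suppose the experiment showed almost no inhibition, despite clean blanks, detectable tagged protein and increased activity with wild type. The step those checks cannot see is whether mutant subunits actually paired with endogenous ones.

IDH1 is a stable dimer, and pairing is expected mainly among newly made subunits. The enzyme present before transfection is already paired, so unless subunits exchange quickly, the mutant can reach it only through replacement. Plasmid delivery and expression take a few hours, leaving perhaps three or four hours of useful synthesis before harvest. With a rough IDH1 half-life of a day or more, only about a tenth or less of the endogenous pool would be replaced in that window. Excess mutant would mostly pair with itself, and sonication or brief incubation of dilute lysate is unlikely to reshuffle the dimers.

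The consequence is large. If IDH1 supplies about 45% of activity, sustained mutant excess could remove nearly 45% in expressing cells, or about 30% in the mixed lysate. Reaching only a tenth of the enzyme gives roughly 3% in the lysate, or 4 to 5% after dividing by 0.7. That adjustment corrects for untransfected cells, but not for old dimers inside transfected ones.

The mutant could also consume NADPH and lower the apparent rate, but this requires α-ketoglutarate, which is scarce during initial-rate measurements, so it should contribute little.

The adjusted drop will therefore substantially underestimate the true loss, probably amounting to a few percent and possibly looking like no effect. Harvesting at 48 to 96 hours, or using stable expression until the loss plateaus, would be more informative, with co-immunoprecipitation confirming how much endogenous IDH1 is paired with mutant. To represent a tumour cell, a heterozygous knock-in is best, since prolonged overexpression could overshoot the loss caused by one mutant allele.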